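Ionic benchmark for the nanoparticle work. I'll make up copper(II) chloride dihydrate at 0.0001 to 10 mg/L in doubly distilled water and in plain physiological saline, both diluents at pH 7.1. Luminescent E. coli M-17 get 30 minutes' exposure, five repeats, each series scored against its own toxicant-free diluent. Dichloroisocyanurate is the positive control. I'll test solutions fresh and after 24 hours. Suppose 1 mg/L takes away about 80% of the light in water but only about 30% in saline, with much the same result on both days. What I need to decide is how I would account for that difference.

Light output depends on active metabolism, and copper dims it by binding to the cell envelope and entering the cell. Toxicity therefore follows how much Cu²⁺ is available at the surface.

Copper also hydrolyses, so could acidity be dimming these unbuffered suspensions? At 1 mg/L the salt is only about 6 µM, and it releases at most a few micromolar acid. That would take the pH no lower than roughly 6, which E. coli tolerates well, and saline is equally unbuffered. It can't explain 80% against 30%.

I would attribute the difference to lower copper availability in saline. About 0.15 M NaCl cuts the activity of Cu²⁺ to roughly a third, sodium screens the negative surface charge that attracts it, and chloride complexes a modest share. Hypotonic stress may also make cells in distilled water more susceptible, although each diluent's own control removes its direct effect on light. Agreement at 24 hours fits rapidly established equilibria with little ageing. I'll compare the nanoparticles with the ionic benchmark in the matching medium.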